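An enzymologist naturally assumes that a run long enough for a normal bacteria-bursting enzyme will suit its mutants. Some mutants, however, leave a bacterial suspension cloudy for an hour and then clear it rapidly, possibly because wall damage must accumulate. Stopping early confuses a postponed effect with a missing one.

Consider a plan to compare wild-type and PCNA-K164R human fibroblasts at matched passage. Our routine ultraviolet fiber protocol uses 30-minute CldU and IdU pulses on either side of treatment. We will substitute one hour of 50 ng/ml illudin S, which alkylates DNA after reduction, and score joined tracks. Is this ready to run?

A schedule built for an instant agent has passed to one with a preparatory step, and may close before much happens. The IdU pulse corresponds to the short enzyme run, and fork slowing to the clearing. Mutant tracks will shorten only slightly, suggesting nearly normal tolerance.

The plan needs changing, because illudin S slows these forks over hours after washout, probably as lesions gradually form. A fiber pulse cannot be watched like a suspension, so move it later. Keep CldU before treatment, wash out the drug, and wait three hours in plain medium before IdU. Give vehicle controls the same gap. Abandon the requirement for joined tracks, and divide median IdU length by median CldU length.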